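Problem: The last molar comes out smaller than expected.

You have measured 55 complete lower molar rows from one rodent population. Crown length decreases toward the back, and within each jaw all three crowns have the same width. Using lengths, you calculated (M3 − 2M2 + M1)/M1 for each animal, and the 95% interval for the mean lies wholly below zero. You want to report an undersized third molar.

Check: Length and area can give opposite verdicts on the inhibitory cascade when width changes from tooth to tooth, and such rows need both analyses. In your jaws, however, width is constant along each row. Converting to length × width multiplies the numerator and denominator by the same number, which cancels. Every animal therefore has the same deviation by area as by length.

Action: Accept the result as calculated. Report that the third molar is smaller than predicted, give the mean and interval, and include the widths in your measurement table.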